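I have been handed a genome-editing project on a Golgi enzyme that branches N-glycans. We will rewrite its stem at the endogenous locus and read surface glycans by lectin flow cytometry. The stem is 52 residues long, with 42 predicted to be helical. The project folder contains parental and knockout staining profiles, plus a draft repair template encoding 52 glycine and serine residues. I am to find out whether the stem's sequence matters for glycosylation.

What would dim cells tell me with this template? They might need the sequence, or their enzyme might have too much tether. At about 3.5 Å per extended residue against 1.5 Å in a helix, keeping 52 residues does not keep the length. Editing the locus does nothing to remove that ambiguity, and a tiny linker could fail for the opposite reason.

So I need three templates before I start making clones. For the middle one, I multiply 42 helical residues by 1.5/3.5 and add the other 10, which gives 28. I will order 4, 28 and 52, with most hope for 28. That arithmetic is unvalidated and ignores coiling, so the cells will have to settle it.

I will stain each line beside parental and knockout cells, then check lysate activity per unit of enzyme and Golgi localization. My answer comes from the best length. If it restores everything, the sequence is dispensable for activity here, however dim the others look. Rescue may be harder at endogenous expression, so a partial recovery will send me to neighboring lengths first.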